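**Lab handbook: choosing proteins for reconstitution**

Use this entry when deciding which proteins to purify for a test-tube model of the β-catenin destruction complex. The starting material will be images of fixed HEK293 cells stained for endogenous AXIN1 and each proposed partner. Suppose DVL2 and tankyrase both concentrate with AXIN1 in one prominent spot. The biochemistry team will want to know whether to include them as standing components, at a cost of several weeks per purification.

1. **Hold the purification list.** HEK293's resident adenoviral E1B-55k pulls AXIN1, APC, DVL2 and tankyrase into large perinuclear bodies. Copying that composition risks modeling a virus-dependent assembly.
2. **Co-stain E1B-55k and tankyrase.** Use 2A6 and H-350, both at 1:50, and score about 100 cells. Expect double-positive bodies. We check our own stock because some labs see mostly diffuse staining.
3. **Deplete E1B-55k.** This matters most, since overlap does not prove dependence. Transfect 40 nM targeting or control siRNA, refresh the medium at 24 hours, and harvest at 72 hours for imaging and a confirming immunoblot. Expect to lose around three quarters of the round bodies.
4. **Rescore each partner against AXIN1.** Keep surviving perinuclear spots, because location alone does not make them artifacts and some could be real complexes.
5. **Repeat in an unrelated line without E1B-55k.** This shows which associations form unaided.
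6. **Release the list.** Request DVL2 or tankyrase on imaging grounds only if it stays with AXIN1 both after depletion and in the second line.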